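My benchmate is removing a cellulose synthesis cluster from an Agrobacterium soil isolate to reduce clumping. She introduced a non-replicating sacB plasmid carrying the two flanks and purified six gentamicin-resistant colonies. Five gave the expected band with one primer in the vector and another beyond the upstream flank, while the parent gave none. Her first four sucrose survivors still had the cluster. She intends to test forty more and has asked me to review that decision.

She should carry on. Extra screening is futile when a strain never makes the first crossover, and that is when a replicating donor with separate cassette and backbone colors is worth building. Her junction bands show that integration has already happened. The second crossover can either restore the cluster or delete it, so four wild-type colonies are unremarkable. She should grow several confirmed integrants without antibiotic, plate on sucrose, and test gentamicin-sensitive survivors with primers outside both flanks. Sequencing the shorter product will confirm an unmarked deletion.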